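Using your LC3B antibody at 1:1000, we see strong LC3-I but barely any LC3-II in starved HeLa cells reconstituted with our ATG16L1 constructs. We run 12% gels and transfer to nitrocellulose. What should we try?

Try 0.2 µm PVDF and a 15% or 4 to 20% gel first, and add bafilomycin to the cells. Strong LC3-I suggests the antibody is working, so keep it at 1:1000.

The likeliest technical problem is losing LC3-II, which runs at about 14 to 16 kDa, close to the front on a 12% gel, and is retained less well on nitrocellulose. Stop the gel before the dye runs off, activate the PVDF in methanol, and wet transfer at 100 V for 45 to 60 minutes in 20% methanol without SDS. Lyse directly in SDS sample buffer and run samples fresh, since mild lysis can leave LC3-II in the pellet.

Starved HeLa cells also degrade LC3-II quickly. Including 100 nM bafilomycin A1 during two hours in EBSS should make it accumulate.

The other possibility is that your constructs aren't restoring lipidation, since strong LC3-I with little LC3-II is just how ATG16L1-deficient cells look. To tell, run parental, empty-vector and wild-type rescue cells together, each starved with and without bafilomycin.

If the parental cells give strong LC3-II and the rescue doesn't, check ATG16L1 expression and the fraction of cells expressing it. Heavy overexpression also inhibits lipidation, so aim for near-endogenous levels. If only WD40 deletions fail, that may be real: losing one repeat breaks the propeller and can nearly abolish lipidation, while losing the whole domain can delay it. This isn't seen in every system, so check against wild type out to 12 hours. If even bafilomycin-treated parental cells show little LC3-II on PVDF, try another LC3B antibody, as some favor LC3-I.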